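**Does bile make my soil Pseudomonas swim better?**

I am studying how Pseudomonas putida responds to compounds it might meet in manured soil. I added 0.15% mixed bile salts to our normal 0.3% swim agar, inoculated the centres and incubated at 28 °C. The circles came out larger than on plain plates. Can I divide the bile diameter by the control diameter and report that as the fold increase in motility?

**Best answer:** That ratio describes spreading, which depends on the agar as well as the bacterium. Soft agar like yours can lose firmness with just 0.1% bile salts, so the circles could grow without the cells changing at all. This rests on qualitative evidence from one bile product, and yours may behave differently.

To find out, place identical small beads on uninoculated plates at 28 °C and compare sinking after the same interval. If the bile gel is weaker, try 3.5, 4.0 and 4.5 g agar per litre. Pick the match by bead depth, never by circle size. Run nearby concentrations with and without bile too, since matching firmness may not match pores.

You can sidestep the gel difference by growing cultures with and without bile, washing them and immediately inoculating plain plates. Read those early, and remember that a reversible response may vanish before you see it.

Your strongest evidence will come from filming cells grown and held in each broth. Compare the fraction swimming and the distance travelled along each track per second.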